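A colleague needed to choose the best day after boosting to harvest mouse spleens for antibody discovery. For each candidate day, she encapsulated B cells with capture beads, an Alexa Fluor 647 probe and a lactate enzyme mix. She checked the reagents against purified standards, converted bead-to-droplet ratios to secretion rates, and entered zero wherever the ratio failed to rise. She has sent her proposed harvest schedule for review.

A schedule drawn from this analysis could count unreadable cells as nonsecretors and favor the wrong day. Live B cells combined with lactate mix can wipe out A647 signal throughout a droplet. The affected share changes with time after immunization and can exceed half. Neither purified standards nor ratios reliably expose this.

She should run matched cells with and without the mix for each harvest day, imaging about every ten minutes. Before estimating secretion, she should calculate whole-droplet loss as 100 × (initial intensity − later minimum) / initial intensity. Droplets exceeding the median plus three standard deviations of occupied, mix-free controls should be flagged and checked for tracking errors. Adjacent empty droplets will show how much is ordinary photobleaching.

Flagged cells must be labeled unmeasurable, with their fraction reported for each day. Deleting them is no cure, because the remainder leans toward lower lactate release. She should compare secretor frequencies and rates in that remainder with the mix-free results and, if fading is widespread, choose the day from the mix-free runs.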